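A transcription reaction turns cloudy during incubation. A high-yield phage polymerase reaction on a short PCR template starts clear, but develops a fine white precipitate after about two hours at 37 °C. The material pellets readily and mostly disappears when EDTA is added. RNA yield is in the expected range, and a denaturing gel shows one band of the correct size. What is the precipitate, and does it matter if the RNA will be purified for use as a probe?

The precipitate is almost certainly magnesium pyrophosphate, and it is harmless for your probe. Each nucleotide added releases pyrophosphate, which accumulates in a productive reaction until it precipitates with magnesium. EDTA dissolves it by chelating the magnesium. With the expected yield and one band of the right size, your reaction has worked.

If you are removing the template, do the DNase treatment first, because DNase I needs divalent cations. Then add EDTA in slight excess over the magnesium, usually to about 50 mM final, and mix until the solution clears. Spin out anything remaining and purify the supernatant. Dissolving before spinning is worthwhile because the precipitate can trap some RNA, and it also keeps solids from clogging a column.

A silica RNA cleanup column is the simplest choice, provided its size cutoff and capacity suit your transcript, since these reactions can yield over 100 µg. Lithium chloride precipitation works well for RNAs longer than about 300 nucleotides. Avoid phenol extraction if the probe carries digoxigenin or biotin, as labeled RNA can be lost to the organic phase.

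To prevent the cloudiness next time, include inorganic pyrophosphatase at about 1 to 5 units per ml. It may also raise the yield by keeping magnesium available, but it is optional here.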